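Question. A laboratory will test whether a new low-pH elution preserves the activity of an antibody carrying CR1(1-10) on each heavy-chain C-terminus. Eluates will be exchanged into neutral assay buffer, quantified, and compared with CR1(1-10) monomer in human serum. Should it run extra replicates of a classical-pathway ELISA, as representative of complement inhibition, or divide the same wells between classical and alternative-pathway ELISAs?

Model answer. Residual acid might be expected to disturb complement, but the buffer exchange removes it.

The first option lets one assay speak for every activity of a molecule with two connected binding units. Connected units can reinforce each other when their targets are adjacent, since one holds the other in place. An assay that gains little from this reinforcement will say little about its loss.

Here the classical assay is the insensitive one. If clipping released still-active CR1 units, its result could remain acceptable while most of the alternative-pathway potency disappeared. More replicates would only add confidence to the approval of a harmful elution.

The laboratory should run both. Two CR1(1-10) units in this format give roughly 6- to 12-fold greater molar potency than monomer in the alternative pathway, probably by bridging clustered C3b, while classical potency is about additive. For each pathway, divide monomer IC50 by fusion IC50 from the same plate. Judge the alternative ratio against a provisional 4-15 and the classical against 1-3. If both are low, suspect general inactivation or an overestimated concentration. If the classical ratio passes but the alternative is only 1-3, examine the eluate for clipping.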